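In *Moraxella catarrhalis* strain O35E on brain heart infusion agar with 20 µg/ml of the iron chelator Desferal, cells lacking the transferrin receptor TbpA grow like wild type on spots of purified human transferrin, although no background lawn forms. Choosing the lowest lawn-suppressing concentration therefore makes the receptor look dispensable for taking iron from this protein.

This growth requires another iron transporter, CopB. At 10 µg/ml, however, even cells lacking both transporters grow on transferrin without a lawn. Transferrin may release some iron, or the preparation may carry loosely bound iron that survives purification. Either way, choose the concentration by where a receptor-null mutant fails.

1. Prepare plates with 10, 20, 30, 40 and 50 µg/ml Desferal, or just your working concentration for a quick check.
2. Spread wild type and the receptor mutant separately. A workable inoculum is 100 µl of log-phase culture at OD600 0.05. Skip prior iron starvation, which lowers wild-type growth.
3. Spot 5 µl of 50 mg/ml iron-loaded protein, purified by size-exclusion chromatography, with buffer alongside. Incubate overnight at 37°C with 5% CO2.
4. If only wild type grows, and only on the protein, keep that concentration. If the mutant or background grows, raise Desferal. If wild type fails, lower it. If nothing separates the strains, try less protein or another preparation, and do not yet claim receptor dependence.

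In O35E, 30–50 µg/ml removes all visible growth of the TbpA mutant on transferrin and leaves wild type growing fully.

High concentrations can also make an accessory gene look essential. Cells lacking only CopB grow weakly on transferrin at 30 µg/ml, but at 40–50 they fail like the receptor mutant. Test candidate knockouts at both ends of the accepted range, and on human lactoferrin too. Weak growth where the receptor mutant fails suggests an accessory role. A defect on both proteins suggests a shared function rather than a specific receptor.

The lowest lawn-suppressing concentration is fine for lactoferrin in this system, because cells lacking its receptor, LbpA, already fail at 20 µg/ml. A clean background and a buffer spot also suffice if you only ask whether a preparation supports growth by any route.

These concentration ranges aren't established for other isolates, related species such as *Neisseria*, or other media, chelators, protein lots, doses or assay formats, so run the check there. If you have no receptor mutant for an *M. catarrhalis* isolate, try 50 µg/ml first and treat receptor dependence as unverified. Otherwise, work where the mutant fails and wild type thrives.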